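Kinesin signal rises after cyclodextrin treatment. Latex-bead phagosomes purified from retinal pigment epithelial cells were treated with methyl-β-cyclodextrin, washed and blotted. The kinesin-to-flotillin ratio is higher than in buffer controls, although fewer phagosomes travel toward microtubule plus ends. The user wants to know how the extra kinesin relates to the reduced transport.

Reporting a kinesin gain could mistake flotillin loss for motor recruitment. The relative ratio equals kinesin retained divided by flotillin retained. On late macrophage phagosomes, brief extraction can halve flotillin and Rab7 while dynein stays and spreads out, falsely doubling the ratio as transport declines. Evidence across labs is inconsistent, and kinesin in your cells needs its own measurement.

First, repeat the blot with equal bead numbers, using absorbance at 600 nm and a bead calibration curve. Plot unsaturated kinesin, flotillin and Rab7 signals separately against dose, and verify extraction with filipin. Flat kinesin with falling flotillin explains the apparent rise.

If kinesin remains, stain it and trace at least 20 coded phagosome outlines per condition. Reduced standard deviation at constant mean intensity suggests dispersal. Measure motile fraction, velocity and stall duration at matched force, including treated kinesin-coated beads to detect direct inhibition.

Before blaming dispersal, try a cluster-dispersing treatment such as purified lipophosphoglycan, and confirm that it preserves cholesterol, Rab7 and kinesin.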